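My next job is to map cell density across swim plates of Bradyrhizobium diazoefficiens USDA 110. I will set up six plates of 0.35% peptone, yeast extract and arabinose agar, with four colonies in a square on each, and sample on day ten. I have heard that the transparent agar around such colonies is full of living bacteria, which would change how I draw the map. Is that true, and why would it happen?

Yes, it is true. With this strain, medium and layout, clear agar 4 mm outside the visible edge holds about 10⁷ CFU/ml. The enclosed centre holds about 10⁸ CFU/ml, and the line between neighbours holds more. The central cells are alive, with their growth and motility suppressed.

As for why, the outer cells most likely swim there. They might be a separate advance party, or just the normal front of the colony, too thin for my eye to pick up. A map drawn from cloudiness would omit them in both cases, so I need viable counts.

I will take clear agar about 16, 8, 4 and 2 mm from the edge, moving inward and changing tips each time, since a single distance cannot show where the population ends. I will also sample the centre, the lines and the colonies. An uninoculated plate will be my blank, and agar spiked with a known number of cells will tell me my recovery.

Each 100 µl of agar goes into 900 µl of sterile water. I vortex for 30 seconds, shake for 10 minutes and vortex for 30 seconds again. My first choice for counting is triplicate 20 µl drops of tenfold dilutions, starting with total dilutions of 10⁻² to 10⁻⁶ and continuing to 10⁻⁸ for turbid samples.

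After five days I count. CFU/ml equals colonies per drop divided by (0.02 ml × total dilution), with the first tenfold step included. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml.

Where counts clearly beat the blank, I will look for fluorescently tagged cells in place under the microscope, to separate residents from carryover. Before calling any gap a killing zone, I would use live/dead staining and transfer its agar to fresh medium.

I will mark a position as empty, to my detection limit, only if it matches the blank and spike recovery is good.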